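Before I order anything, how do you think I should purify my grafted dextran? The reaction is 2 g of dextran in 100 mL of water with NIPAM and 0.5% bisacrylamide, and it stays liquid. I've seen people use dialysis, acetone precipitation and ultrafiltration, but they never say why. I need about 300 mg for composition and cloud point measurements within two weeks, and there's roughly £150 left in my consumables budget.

I'd use acetone precipitation. The impurity that matters most is ungrafted PNIPAM, which inflates the apparent graft content and has its own cloud point. Acetone dissolves both the free chains and the monomer while precipitating dextran-rich material, and 2.5 L should be well within budget.

Bisacrylamide can produce microgels even in a liquid reaction. These survive all three methods and count as graft, so remove them before precipitating. Dilute a portion fivefold with cold water, centrifuge cold and filter. If gel collects, treat the rest likewise and check the pellet by IR for lost dextran.

Try precipitating 2 mL first. If that works, concentrate half the batch to about 15 mL, drip it into 150 mL of stirred acetone and centrifuge. Redissolve in cold water and repeat twice, then freeze-dry or vacuum-dry. That should comfortably give 300 mg within a week. You're done when the NMR shows no vinyl signals and the PNIPAM to dextran ratio stops changing. Keep the supernatants, since heavily grafted chains can stay dispersed.

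If you only get a stable milkiness, dialyse instead (12 to 14 kDa, provided your dextran is well above that) for three or four days in the cold, changing the water twice daily. Dialysis removes salts and monomer but retains most free PNIPAM, so freeze-dry and extract the solid with acetone afterwards. Ultrafiltration does the same separation faster, but is only worthwhile here if you can borrow a cell.

PNIPAM microgels may be too fine to spin down or filter out, so check a cold solution by DLS if available before interpreting the composition or cloud points.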